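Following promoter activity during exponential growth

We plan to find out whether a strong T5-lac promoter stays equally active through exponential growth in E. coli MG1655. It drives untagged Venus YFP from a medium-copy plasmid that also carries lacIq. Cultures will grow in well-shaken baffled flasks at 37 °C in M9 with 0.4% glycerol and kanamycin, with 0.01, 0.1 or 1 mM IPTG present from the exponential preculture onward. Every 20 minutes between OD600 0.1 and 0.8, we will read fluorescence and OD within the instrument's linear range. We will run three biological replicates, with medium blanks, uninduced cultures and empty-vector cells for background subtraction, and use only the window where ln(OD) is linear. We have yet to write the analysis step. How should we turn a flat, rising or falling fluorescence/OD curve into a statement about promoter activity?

Untagged Venus is essentially stable in E. coli, so its concentration is set by synthesis and dilution through growth. If c is background-corrected fluorescence/OD and μ is the slope of ln(OD), synthesis per unit biomass is dc/dt + μc. The question is whether anything in your setup breaks that relationship.

In M9 glycerol I would expect a doubling time of roughly 70 to 100 minutes, giving you three doublings and a dozen or so readings. Venus matures in minutes to a few tens of minutes, which blurs sudden changes but leaves a constant fluorescent fraction during steady growth. Maturation needs oxygen, but well-shaken baffled flasks should supply plenty at these densities. Your glycerol can support several times the final OD, and IPTG is not metabolized, so neither should run short. Venus also absorbs almost nothing at 600 nm, so its color will not inflate OD. Strong induction may slow growth, which you handle by using each flask's own μ.

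Carryover from the preculture is covered too. Three generations after induction, Venus would still be about 12% short of its plateau, so c could creep upward under a perfectly constant promoter. The derivative term accounts for that.

A flat curve therefore means constant activity, equal to μc. A rising curve means that synthesis exceeds dilution, and a falling curve means that it lags behind, but neither alone shows that activity is changing. For scale, even a complete shutoff would only halve c once per doubling. The calculated activity is Venus output per biomass, so it includes plasmid dosage and translation, as is usual for a plasmid reporter.

I am confident you can go ahead as designed. Subtract the medium blanks, then the empty-vector fluorescence/OD, fit μ and a gently smoothed c for each flask, and plot dc/dt + μc against time. For each IPTG level, report the change across the window with its uncertainty from the three replicates, and call the activity constant to within that margin if there is no trend.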